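Dear student,

Imaging the Golgi as it empties of fluorescent cargo is meant to reveal which factors export proteins. Yet removing the sorting factor AP-1 can leave the rate unchanged, because cargo escapes in tubules drawn along microtubules. The defect emerges when microtubules are dismantled too.

Likewise, deleting COSMC, a chaperone for a sugar-building enzyme, ought to erase that sugar from human cells. A trace can persist, probably thanks to a related chaperone. Neither readout tells you which machinery did the work.

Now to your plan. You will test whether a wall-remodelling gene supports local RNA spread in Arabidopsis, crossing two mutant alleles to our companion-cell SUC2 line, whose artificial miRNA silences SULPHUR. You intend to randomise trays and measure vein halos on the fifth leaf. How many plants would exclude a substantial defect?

Your halos also have a second supplier. Like those tubules or the reserve chaperone, phloem delivery, entered mainly through primary plasmodesmata, probably keeps the signal going when secondary plasmodesmata fail. More plants would only sharpen an underestimate, and might persuade you to drop the right gene.

Schedule crosses to an epidermal ATML1-driven reporter first. Its RNA must traverse secondary plasmodesmata to bleach the mesophyll. Run a pilot measuring the chlorotic fraction of each rosette, and use its variance to choose numbers sufficient for detecting partial regreening. Allow extra plants for separating tissues, both to see whether epidermal silencing holds and to measure the miRNA. An allele with less miRNA may still impair movement, so compare its mesophyll/epidermis ratio with the parent's, and pursue it if the ratio is lower.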